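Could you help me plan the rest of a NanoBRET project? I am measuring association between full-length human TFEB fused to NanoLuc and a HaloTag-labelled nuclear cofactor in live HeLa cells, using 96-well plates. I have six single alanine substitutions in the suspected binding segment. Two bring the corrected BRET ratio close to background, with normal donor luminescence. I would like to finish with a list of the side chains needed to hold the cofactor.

Your most useful addition is a second version of each mutant that cannot be phosphorylated at TFEB's inhibitory site. Phospho-S211 recruits 14-3-3 proteins and retains TFEB in the cytoplasm. Any substitution that increases it could lower BRET with a nuclear partner while leaving the binding surface intact, and donor brightness would give no warning.

1. Confirm which residue corresponds to S211 in your isoform before ordering primers.

2. Assemble fourteen donor constructs: wild type, S211A, the six singles, and each of the six combined with S211A. Leave multiple substitutions within the segment for later, as they would need the same pairing.

3. Read the whole set on one plate with matched donor and acceptor expression. Keep feeding conditions identical, because this phosphorylation responds to nutrients.

4. Immunoprecipitate the fusions from parallel cultures and blot for total TFEB and phospho-S211. Take the ratio of phosphorylated to total protein, using S211A to check antibody specificity. TFEB has other regulatory sites, so if you examine several, first pursue those whose phosphorylation goes up as BRET goes down.

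5. Divide each single's corrected BRET by that of wild type, and each double's by that of S211A. Otherwise, a general gain from releasing inhibition could pass for rescue.

6. Classify the residues. More phosphorylation in the single and full recovery in the double suggest regulation, so leave that residue off your list. Incomplete recovery is compatible with both regulation and contact. A low signal in both versions makes it a possible contact, pending a folding check. Confirm by co-IP, since BRET also depends on tag geometry.

7. Try a second partner to assess selectivity, and measure target gene expression separately. Restored association does not guarantee restored signalling.

The evidence for this kind of indirect loss is limited and comes from another protein. These comparisons will show whether it affects yours.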